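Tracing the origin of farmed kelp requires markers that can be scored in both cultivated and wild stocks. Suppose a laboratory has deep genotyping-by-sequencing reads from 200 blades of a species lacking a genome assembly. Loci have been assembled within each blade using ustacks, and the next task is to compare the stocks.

Merging with cstacks can invisibly sacrifice most shared tags, especially well-covered ones. Instead, pool the consensus sequences, uniquely labelled by blade, into an artificial high-quality FASTQ and rerun ustacks with `-m 1`, treating each record as a locus. Select tags present in half the blades. Before aligning reads, use blastn to collapse tags sharing at least 98% identity, because alleles serving as separate references mask SNPs. As the evidence comes from a few land plants and older software, compare both merges on your own material.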